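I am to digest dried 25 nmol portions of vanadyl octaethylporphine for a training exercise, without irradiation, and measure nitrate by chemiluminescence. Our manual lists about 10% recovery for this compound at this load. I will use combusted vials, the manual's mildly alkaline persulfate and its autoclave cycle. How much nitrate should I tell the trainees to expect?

I would be predicting from someone else's yield, and a yield describes the treatment as much as the compound. It misleads when the treatment changes and the number is kept. With this pigment the error can be tenfold, since 0.05 M persulfate in 0.5 M NaOH converts nearly all its nitrogen without ultraviolet light. Poor recoveries probably come from too little base rather than from insolubility.

For that to catch me out, though, my reagent would have to differ from the one behind the figure. I am using the manual's own recipe, with its compound, load and cycle, so its yield is the right one to borrow.

Four nitrogen atoms per molecule give 100 nmol N per vial. I will tell the trainees to expect roughly 10 nmol of nitrate above the blank, and run the exercise as written.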